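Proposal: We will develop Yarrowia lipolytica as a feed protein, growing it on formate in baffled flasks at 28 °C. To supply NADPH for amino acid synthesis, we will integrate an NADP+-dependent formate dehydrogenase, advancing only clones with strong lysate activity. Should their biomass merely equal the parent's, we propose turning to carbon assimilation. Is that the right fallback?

Review: Poor expression would be the usual objection, but your lysate screen covers it. My concern is that the fallback rests on a net outcome. When a change both relieves a shortage and injures the cell, growth reports only the difference.

Formate inhibits respiration and generates reactive oxygen species (ROS), and extra NADPH may add more, possibly through electron leakage. You could therefore abandon an enzyme that relieves a real limitation. Findings vary between labs, so this needs testing in your strain.

An NADPH-supplying enzyme can hide its own benefit behind oxidative damage. Before changing course, grow the parent and at least three engineered clones with and without 10 mg/L butylated hydroxytoluene, matching the acetone solvent, and measure ROS. Look for protection to raise the engineered-to-parent biomass ratio, with the protected clones beating the protected parent. If both hold, keep the enzyme. Turn to assimilation if ROS was never elevated, or falls without a growth gain.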